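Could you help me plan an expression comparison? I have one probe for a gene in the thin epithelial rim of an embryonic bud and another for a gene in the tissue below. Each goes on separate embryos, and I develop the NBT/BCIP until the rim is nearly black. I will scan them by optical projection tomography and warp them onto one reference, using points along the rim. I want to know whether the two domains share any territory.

Change the detection of your rim probe first. Black precipitate hides the autofluorescence you need for landmarks. Although you might expect the warp to push that signal outward and leave a gap, it spreads inward and creates false overlap.

Use a peroxidase-linked antibody with fluorescent tyramide, omitting glutaraldehyde. Fit the warp to the visible anatomy, then apply it to the signal. Evidence for the improvement is limited, so also map two markers known to lie on opposite sides of the boundary. Treat overlap of similar depth to theirs as unresolved, and confirm any shared territory by double labelling one embryo.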